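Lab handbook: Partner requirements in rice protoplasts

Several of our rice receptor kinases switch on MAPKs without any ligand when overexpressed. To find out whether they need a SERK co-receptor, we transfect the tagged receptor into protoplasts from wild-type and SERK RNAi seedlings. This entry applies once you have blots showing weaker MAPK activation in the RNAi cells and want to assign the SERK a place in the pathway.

1. **Measure the receptor in both backgrounds**, immunoprecipitating from equal total protein. Removing a partner can lower receptor abundance, which could itself explain weaker MAPK activation. This can happen even if the kinase-dead receptor accumulates well, because that mutant still has its partner available. The precedent is SOBIR1 in Nicotiana benthamiana, so check the direction in rice. Steady or higher levels remove this concern.
2. **Co-transfect wild-type cells with receptor plus neutral control, normal SERK or kinase-dead SERK.** A dominant-negative variant competes with the native partner without removing it.
3. **Match receptor levels by adjusting plasmid doses.** Otherwise, shortage remains an explanation.
4. **Stain the immunoprecipitated receptor with Pro-Q Diamond, then Sypro Ruby.** Divide the first intensity by the second to obtain phosphorylation per unit of receptor. Set the control to 100%, and run kinase-dead receptor to show background.
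5. **Compare variant with normal SERK.** A lower ratio and weaker MAPK activation support a signalling role, although not necessarily direct phosphorylation.
6. **Repeat with a ligand, if one is known**, because autoactivity may have different requirements.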